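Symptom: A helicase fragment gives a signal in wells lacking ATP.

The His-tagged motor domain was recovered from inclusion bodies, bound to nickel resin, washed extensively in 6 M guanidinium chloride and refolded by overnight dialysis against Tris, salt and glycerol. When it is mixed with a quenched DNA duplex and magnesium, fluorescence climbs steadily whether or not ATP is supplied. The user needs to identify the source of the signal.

Calling this unwinding would assume that the DNA is still intact, yet digestion also separates a dye from its quencher.

With natively purified motor domains, the first concern would be cellular nucleotide retained through dialysis, prompting an A260/A280 comparison and further dialysis. This protein, however, was unfolded and washed in guanidinium, which dismantles the binding pocket and removes its contents. The refolding buffer supplied no nucleotide. Proceed directly to the ordinary checks.

1. Run the reaction products on a denaturing gel beside untreated substrate. Shortened strands indicate a nuclease. In that case, replace the buffers, add a purification step and retest.

2. If the strands are intact, titrate the protein and examine deproteinized products on a native gel. Strand separation that needs a large protein excess and ignores ATP suggests passive melting through single-strand binding.

3. If neither gel shows a change, mix the protein with the dye-labeled strand alone to see whether binding alters its brightness.

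Measure ATPase activity as well, since refolding may not have produced a working motor.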